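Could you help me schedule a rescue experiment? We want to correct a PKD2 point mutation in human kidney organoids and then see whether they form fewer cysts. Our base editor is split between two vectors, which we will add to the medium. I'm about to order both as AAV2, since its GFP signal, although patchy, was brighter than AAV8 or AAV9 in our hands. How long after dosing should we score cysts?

Hold the order, because poor delivery would make a failed rescue uninterpretable at any date. Your panel omitted AAV6, which can label most of a kidney organoid where AAV2 labels little. Evidence is limited, so compare the two yourself using identical GFP cassettes, 100,000 vector genomes per cell and an untreated control. Read flow cytometry and sections at 72 hours, then package both halves in the winner.

Even with AAV6, split editors may correct only a few percent. Measure editing over several weeks, and schedule cyst scoring only if correction could plausibly change it.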